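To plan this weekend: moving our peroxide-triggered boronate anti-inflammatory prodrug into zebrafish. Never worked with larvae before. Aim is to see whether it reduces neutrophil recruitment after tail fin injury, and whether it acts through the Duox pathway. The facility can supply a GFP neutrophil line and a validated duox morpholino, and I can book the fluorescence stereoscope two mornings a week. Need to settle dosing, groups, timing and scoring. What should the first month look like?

Spend week one practising tail amputations on tricaine-anaesthetised larvae at 3 days post fertilisation, sparing the notochord. In week two, find the highest tolerated dose across 1 to 100 µM in 0.5% DMSO.

In week three, compare vehicle, prodrug, parent drug and ideally a non-cleavable analogue, with 20 larvae each. Pretreat for an hour, since wound peroxide peaks around 20 minutes, and keep dosing. At 3 hours, count neutrophils within 200 µm of the cut, blinded. Check whole-body numbers too.

In week four, repeat in duox and control morphants, injected at the one-cell stage by someone experienced. Knockdown itself reduces recruitment and removes your trigger, so lost activity alone can't establish mechanism. If the parent still works in morphants and the prodrug doesn't, that supports Duox-dependent activation.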